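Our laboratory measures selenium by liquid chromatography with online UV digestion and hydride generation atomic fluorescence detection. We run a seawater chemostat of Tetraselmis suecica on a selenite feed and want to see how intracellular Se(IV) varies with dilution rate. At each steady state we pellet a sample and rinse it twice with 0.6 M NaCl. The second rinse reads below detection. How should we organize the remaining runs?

Settle the washing first. Selenite that stays attached to cells never reaches your saline rinse, so a blank rinse is weak reassurance. It can still dissolve during extraction, and fluorescence detection cannot tell which side of the membrane it came from.

Supplement your 0.6 M NaCl with 25 mM sodium phosphate and 2.4 mM NaHCO₃, at pH 7.5. Phosphate removes more external selenite, probably by competition, with little loss of organic selenium. Working at 4 °C, pellet each sample for 20 minutes at 5,700 × g. Wash it three times in the chilled mixture, spinning for 10 minutes at 3,800 × g, and snap-freeze it in liquid nitrogen.

Support for this recipe is limited to stationary-phase cells, so test it on yours. Divide one withdrawal among one, two and three washes in each solution, and compare the extracts per cell. Look for Se(IV) flattening out with organic signals unchanged. Then apply that procedure at every dilution rate, resample the earlier ones, and describe the residual as putative, wash-resistant selenite.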